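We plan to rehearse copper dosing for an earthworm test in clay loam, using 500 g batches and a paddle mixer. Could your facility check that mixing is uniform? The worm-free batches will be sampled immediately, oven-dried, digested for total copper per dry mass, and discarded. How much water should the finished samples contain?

Our standard moisture comes from artificial soil, and figures transferred between materials can mislead, as when human serum sets expectations too high for a cholesterol transporter's role with mouse serum. In clay loam, the usual percentage can leave water so tightly held that worms scarcely reproduce. Breeding tests therefore need matched suction.

Your samples may well be that dry, but harm requires an animal or measurement that responds to it. You have no worms, and water added after mixing cannot change total copper per dry mass. Mix as you intend to for the real test, top up to the ordinary 50% of maximum water holding capacity, and send several separate subsamples from each batch.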